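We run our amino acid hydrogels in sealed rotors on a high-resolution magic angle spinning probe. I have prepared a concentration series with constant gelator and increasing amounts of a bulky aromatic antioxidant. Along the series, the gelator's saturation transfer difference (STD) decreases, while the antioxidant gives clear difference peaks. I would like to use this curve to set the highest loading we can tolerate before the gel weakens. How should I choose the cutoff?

Gelator STD depends on the size of the dissolved pool and its exchange with fibres that have no fixed number of sites, whichever probe records it. It can drop because fibres dissolve or because they release molecules more slowly. Your curve therefore supplies no cutoff. Even a bulky, exchanging antioxidant could be reinforcing the network.

At each loading, including zero, do the following.

1. Once intensities settle, integrate fully relaxed proton spectra of a parallel gel in an ordinary tube against a coaxial standard. The solid fraction is 1 − visible concentration/total concentration.
2. Record carbon-13 cross-polarisation spectra with magic angle spinning, keeping the gel wet because drying precipitates solutes. Broad antioxidant peaks suggest incorporation. Sharp peaks matching the pure compound, with extra diffraction reflections, indicate separate crystals.
3. Return to the STD data. Antioxidant STD with incorporation and more solid gelator makes stiffening plausible. Weak STD without rigid antioxidant suggests surface contact. More dissolved gelator points to softening.

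These patterns rest on evidence from one crystalline gelator, so set the final limit by rheology.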